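A comparison at one fixed setting partly measures how near each candidate is to its own optimum. In yeast extracts used to synthesise protein, creatine phosphate is the better energy source after desalting, but fructose bisphosphate can overtake it in untreated extract. The cleanup probably strips out small molecules on which the second fuel depends.

Binding assays can also exaggerate a difference. A carboxylated yeast polysaccharide seems to bind an immune protein very poorly beside its unmodified parent. Raising calcium helps only the modified form, possibly through charge or shape effects, and recovers part of the deficit.

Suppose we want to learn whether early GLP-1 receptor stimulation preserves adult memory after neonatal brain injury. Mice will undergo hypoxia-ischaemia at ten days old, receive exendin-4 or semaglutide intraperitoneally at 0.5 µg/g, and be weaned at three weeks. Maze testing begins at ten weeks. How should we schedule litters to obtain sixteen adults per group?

The timetable assumes that one setting serves two distinct agents, although the worse-served agent will appear less capable than it is. The common dose acts like the standard extract or buffer, with semaglutide at the disadvantage. Months later, a depleted group with poor memory could suggest that the drug has nothing to offer. Unlike a tube assay, this cannot be rerun tomorrow, so the check belongs before enrolment.

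Semaglutide at this dose can drive injured pups' glucose down within half an hour, keep it low for a day or more, and increase deaths. Exendin-4 does not, and the hypoglycaemia probably obscures semaglutide's benefit. Schedule an injured pilot cohort first, with glucose readings at baseline and 0.5, 2 and 24 hours. Try semaglutide once at 0.25 µg/g with 2 mg/g oral glucose, giving controls glucose too. Once normal glucose and protection are confirmed, use that regimen's survival rate to book the litters.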